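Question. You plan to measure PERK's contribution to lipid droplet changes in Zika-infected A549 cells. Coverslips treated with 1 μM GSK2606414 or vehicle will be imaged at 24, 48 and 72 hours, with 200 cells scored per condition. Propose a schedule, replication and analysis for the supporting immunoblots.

Model answer. The contribution is defined by what one inhibitor removes. Such a difference also contains any related process that the inhibitor disturbs. Aminooxyacetate, for instance, is meant to block bacterial sulfide production but can increase release, probably by inhibiting related enzymes that consume sulfide.

The blots must therefore cover PERK's fellow sensor IRE1α. If both push droplets the same way, suppressing both would exaggerate PERK's share. In this system the drug does partly lower IRE1α phosphorylation at 48 and 72 hours, though not at 24, so one early harvest would falsely reassure. The mechanism is unknown, and titration fails to separate the effects.

Harvest mock and infected cells, with and without drug, at every imaging time in at least three independent experiments. Probe PERK, phospho-IRE1α, total IRE1α and a loading control. Late ATF4 and spliced XBP1 are uninformative, since they wane while the sensors stay phosphorylated. Divide phosphorylated by total IRE1α, inspect the totals separately, and apply a paired test to the log ratios at each time. Where IRE1α falls, report that the treatment affected both sensors.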